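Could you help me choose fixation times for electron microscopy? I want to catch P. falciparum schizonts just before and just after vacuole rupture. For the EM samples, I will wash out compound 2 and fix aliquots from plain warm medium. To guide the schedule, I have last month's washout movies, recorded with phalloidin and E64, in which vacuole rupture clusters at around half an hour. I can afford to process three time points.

A schedule copied from those movies would probably give you mostly parasites that have already escaped. Besides blocking host rupture, E64 can roughly double the time to vacuole rupture and poration, and your EM samples will not contain it.

First film an E64-free pilot at 37°C, starting within 4.5 minutes of washout and continuing to about 30 minutes. Fix at the early edge, median and late edge of that vacuole rupture distribution. Do not just halve the old times. Findings vary between laboratories, so let the pilot show whether your cells were delayed.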